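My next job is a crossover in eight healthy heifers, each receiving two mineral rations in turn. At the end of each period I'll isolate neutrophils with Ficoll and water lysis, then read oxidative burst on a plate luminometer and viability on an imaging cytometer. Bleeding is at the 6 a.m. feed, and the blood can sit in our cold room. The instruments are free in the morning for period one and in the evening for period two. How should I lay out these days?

Above all, I must start isolation within three hours of the first bleed in both periods. That means 9 a.m., so the evening booking has to move.

Using each heifer as her own control won't undo unequal storage, and a different instrument will still be reading the same damaged cells. Chilled blood gives about 90% viable neutrophils up to three hours, but around 80% and less burst by six. At twelve, at least a third stain as apoptotic. I would be comparing fresh cells with deteriorated ones in every animal.

I'll hold the tubes at a constant 4°C, away from ice, interleave the rations when bleeding and log each wait so that delays match across rations and periods. For viability I'll count neutrophils negative for both annexin V and propidium iodide.

I would accept a later start only if paired tubes from a few heifers, processed immediately and after the full wait, agreed on both instruments. Swapping a booking is easier, so I'm asking for a second morning.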